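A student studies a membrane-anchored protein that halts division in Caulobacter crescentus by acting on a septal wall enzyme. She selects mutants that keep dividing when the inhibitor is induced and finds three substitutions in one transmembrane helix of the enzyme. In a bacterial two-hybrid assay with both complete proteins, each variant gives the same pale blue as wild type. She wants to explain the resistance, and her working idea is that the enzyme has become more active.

**1. Does the matching colour show that the inhibitor still reaches the enzyme in Caulobacter?**

No. A full-length signal can look unchanged even when septal recruitment is essentially gone. Overexpression or additional contacts might sustain it, although the cause and frequency are unknown. Substitutions clustered in one helix make lost recruitment the first thing to test.

**2. What should she do next?**

She should put each substitution at the native locus, leaving no wild-type enzyme, and image fluorescent inhibitor with an independent division marker. She then scores the fraction of marked rings containing inhibitor, checking that the fusion is intact and similarly abundant. Next she looks for a stable inhibitor segment that localizes alone, even if it inhibits nothing. She repeats the two-hybrid assay with it beside the full-length protein and confirms by co-immunoprecipitation from Caulobacter.

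**3. Which outcomes would separate the explanations?**

Diffuse inhibitor with intact rings, weaker segment binding and normal cell length without inhibitor together support impaired recruitment. Persistent recruitment or short cells would justify investigating activation or tolerance.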